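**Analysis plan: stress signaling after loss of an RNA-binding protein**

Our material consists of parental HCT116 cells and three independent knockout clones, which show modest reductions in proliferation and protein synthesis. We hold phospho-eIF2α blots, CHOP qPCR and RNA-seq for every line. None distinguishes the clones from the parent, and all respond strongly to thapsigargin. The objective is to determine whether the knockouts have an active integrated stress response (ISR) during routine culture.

The customary analysis would declare the ISR inactive because the markers are flat and the positive control worked. However, that control validates detection of large responses only, and adaptation may blunt every one of these markers. We will report them as unchanged and make ATF4 translation the primary outcome.

Lines will receive a red reporter bearing ATF4's two upstream open reading frames, with GFP under a duplicate promoter. Transduction will stay below 50%, and sorting gates will be identical. Flow cytometry will cover at least 5,000 singlets per sample on four days, each day being one replicate. We define R as median per-cell red/GFP relative to the same-day parental vehicle median.

We will declare activation only if R reproducibly exceeds 1 across clones and moves toward parental values under both ISRIB (initially 500 nM, 24 hours) and re-expression. Rescue will compare blue-tagged protein with tag alone in blue-positive cells.

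We will also examine each channel and test the genotype-by-treatment interaction. Because prior validation is sparse, we set no fold-change threshold.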